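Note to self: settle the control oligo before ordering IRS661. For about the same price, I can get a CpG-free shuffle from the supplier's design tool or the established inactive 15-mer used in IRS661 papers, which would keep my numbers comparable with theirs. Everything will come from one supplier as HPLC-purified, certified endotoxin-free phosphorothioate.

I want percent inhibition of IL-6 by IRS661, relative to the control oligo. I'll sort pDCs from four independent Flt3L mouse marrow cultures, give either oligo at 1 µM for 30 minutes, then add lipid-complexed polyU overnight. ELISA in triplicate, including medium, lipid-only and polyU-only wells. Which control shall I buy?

Both candidates are described as controls, but they are not the same amount of material. IRS661 as normally supplied is a 20-mer, and a shuffle keeps that length and base composition. At 1 µM, the 15-mer supplies about a quarter less phosphorothioate backbone, in shorter chains.

That could matter here because the backbone is not inert. Phosphorothioate oligos bind proteins and can dampen TLR7 responses without a specific inhibitory motif, and such effects tend to grow with length. They are also polyanions, present before the lipid-complexed polyU arrives, so they may disturb the complexes or compete for uptake. If the 15-mer does less of this than a 20-mer, IL-6 in the control wells will be higher, and the calculation will credit the difference to the sequence of IRS661. I cannot say how large that bias would be, but it would sit directly in the denominator.

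The planned wells would not resolve it. PolyU alone shows whether the 15-mer suppresses IL-6, but not what five more nucleotides would have done. Four independent cultures and triplicate ELISA wells would just measure the same bias more precisely. Differences in source, purity and endotoxin, on the other hand, are dealt with by using one supplier and one specification.

The established oligo does have a record of inactivity, whereas a new shuffle might be inhibitory by accident. Being CpG-free guards against classical TLR9 stimulation but does not exclude that. Still, inactivity with another stimulus or delivery method need not carry over to these cultures, and the polyU-only wells will reveal how much the shuffle suppresses on its own. As for comparability, percent inhibition already depends on cell source, lipid and agonist dose, so sharing a control would buy only a loose comparison. At equal prices, I prefer the better match within the experiment.

I'll buy the full-length CpG-free shuffle. Before ordering, I'll read its sequence for obvious inhibitory features, such as a retained 5′ TGC or a run of guanines, and generate another shuffle if either is there.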